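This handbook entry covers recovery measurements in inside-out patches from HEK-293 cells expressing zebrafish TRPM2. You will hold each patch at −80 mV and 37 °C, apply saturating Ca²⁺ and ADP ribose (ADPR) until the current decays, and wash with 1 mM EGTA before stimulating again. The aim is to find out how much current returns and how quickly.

The choice of chelator needs special thought with human TRPM2, which stays inactivated in EGTA. Some human current can return in ligand-free, Mg²⁺-free 10 mM CDTA, though the evidence is slight. These patches contain the zebrafish channel, which recovers fully in ordinary EGTA.

1. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in every solution, to maintain PIP₂ and block endogenous currents.
2. Apply about 110 µM Ca²⁺ with 32 µM ADPR and let the current decay. Record the peak, because it is your reference for recovery.
3. Wash with 1 mM EGTA, which leaves about 1 nM free Ca²⁺. Cytosolic Ca²⁺ slows recovery, so exchange the solution thoroughly.
4. Leave ADPR out of the wash. Recovery is nearly complete either way, but it is about twice as fast without ADPR.
5. Reapply agonists after washes of different lengths. Keep the pulses brief, since they also cause inactivation.
6. Plot each test peak as a fraction of the reference against wash time, to show the speed and extent of recovery.

Go ahead with the standard EGTA wash.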